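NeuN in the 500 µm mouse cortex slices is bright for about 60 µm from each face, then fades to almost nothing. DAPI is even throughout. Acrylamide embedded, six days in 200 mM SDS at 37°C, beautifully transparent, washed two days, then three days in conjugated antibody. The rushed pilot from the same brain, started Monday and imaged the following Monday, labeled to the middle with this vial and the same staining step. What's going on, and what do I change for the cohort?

My best bet is the six days in SDS. A Monday-to-Monday pilot with three days of staining leaves only a day or two for clearing, so go back to that timing, even if the slices look cloudy before index matching. In slices like these, labeling can start losing depth by the third day of SDS. Even DAPI argues against an optical problem.

There are three plausible mechanisms, likeliest first:

- The epitope was damaged, which only shorter clearing will prevent. The surface and DAPI can still look normal.
- SDS left in the core is disabling the antibody. Wash for two to three days at 37°C in large volumes of PBS with 0.1% Triton, changing it three times daily.
- Longer clearing exposed more NeuN, so the outer cells soak up the antibody. Double the amount and replenish it midway.

To tell them apart, halve a failed slice, wash one half for two more days, then restain both overnight and image the cut faces. Better labeling after washing points to SDS. If both cores label, the epitope survived and delivery is the problem, while two blank cores suggest damage.

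Longer clearing doesn't hurt in every lab's hands, so check before committing the cohort. Clear spare slices for one, two and three days, stain as before, and image with identical settings. Take the time that keeps NeuN bright deepest into the slice, rather than going by transparency. If any cohort slices are already overcleared and washing doesn't rescue them, recut them to about 100 µm and restain, though that won't restore damaged epitope.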